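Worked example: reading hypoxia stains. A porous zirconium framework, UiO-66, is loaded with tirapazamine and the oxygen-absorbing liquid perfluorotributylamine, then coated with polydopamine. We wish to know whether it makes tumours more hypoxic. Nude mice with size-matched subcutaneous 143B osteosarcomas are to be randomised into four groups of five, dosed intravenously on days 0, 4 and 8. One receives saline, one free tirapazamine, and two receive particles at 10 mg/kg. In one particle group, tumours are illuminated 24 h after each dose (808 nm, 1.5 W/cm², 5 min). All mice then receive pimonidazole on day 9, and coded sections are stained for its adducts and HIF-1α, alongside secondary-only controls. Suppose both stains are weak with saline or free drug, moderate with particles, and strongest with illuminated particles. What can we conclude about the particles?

Your two particle groups answer different questions, so it helps to take them separately. Unilluminated particles differ from saline and free drug only in what was injected. Illuminated particles also receive the laser, and since no control group does, any effect of light alone will not cancel.

Could the laser itself explain the strongest staining? The last exposure falls on day 9, the same day as pimonidazole, so even a transient effect could register, and heat can raise HIF-1α. However, pimonidazole adducts require low oxygen, so the laser would have to impair perfusion or raise oxygen consumption substantially. Tissue absorbs 808 nm light weakly, and I would roughly expect several degrees of warming without an absorber, which tends to improve perfusion. Heating sufficient to damage vessels is much likelier where polydopamine has accumulated. A laser contribution is possible, but it is unlikely to dominate, and it cannot explain the increase in mice that were never illuminated.

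The other difference is that particle-treated sections contain dark polydopamine, which might be scored as stain or bind detection reagents. To mislead you, it would have to mimic both cellular adduct staining and nuclear HIF-1α while remaining invisible in your secondary-only controls. That is unlikely, particularly if you score viable tissue away from necrosis.

You can therefore conclude that the particles make these tumours more hypoxic than saline or free tirapazamine does, as measured on day 9, and that hypoxia is greater still when they are illuminated. The extra increase probably reflects particle-mediated heating, though a saline-plus-laser group would be needed to apportion it. The conclusion applies to the whole formulation. Crediting oxygen absorption by perfluorotributylamine specifically would require particles made without it.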